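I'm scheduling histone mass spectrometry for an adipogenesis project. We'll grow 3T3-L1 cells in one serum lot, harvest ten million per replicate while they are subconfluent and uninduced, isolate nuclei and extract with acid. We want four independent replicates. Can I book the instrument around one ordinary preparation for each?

Serum changes often unsettle these cultures, but your single lot covers that. What could upset the booking is the enrichment before extraction, since an extra separation can shrink a scarce sample below what the instrument needs. Mature primary adipocytes have this problem: isolating their nuclei can forfeit half or more of the yield, so they are better homogenized whole in 0.33 M sulfuric acid, with the oil removed afterwards.

That loss is unexplained, but the advice concerns a limited supply of fat-filled cells, and you have neither the scarcity nor the fat. Uninduced 3T3-L1 cells are ordinary fibroblast-like cells, for which nuclear isolation is well established and removes plenty of cytoplasm. Ten million is ample. Isolate nuclei as usual, and book for your four preparations.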